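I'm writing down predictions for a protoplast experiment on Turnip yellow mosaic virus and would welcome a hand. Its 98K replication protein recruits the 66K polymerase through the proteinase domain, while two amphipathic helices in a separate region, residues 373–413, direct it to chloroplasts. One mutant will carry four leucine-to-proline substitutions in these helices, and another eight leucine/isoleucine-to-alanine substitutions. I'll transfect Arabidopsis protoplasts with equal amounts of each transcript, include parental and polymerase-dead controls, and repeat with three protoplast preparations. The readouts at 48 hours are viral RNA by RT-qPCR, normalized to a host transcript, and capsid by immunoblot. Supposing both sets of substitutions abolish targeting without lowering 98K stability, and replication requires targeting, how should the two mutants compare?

Let's follow a transcript into the cell. It is translated, 98K normally carries 66K to the chloroplast envelope, and replication there produces new genomes and the subgenomic RNA needed for capsid. Prolines break the helices, while alanines largely preserve them but weaken their hydrophobic face. Under your assumptions, both changes stop the same essential step.

Could we also be disrupting polymerase binding, and wrongly blaming localization? The substitutions would have to disturb the separate proteinase domain, which is unlikely for local changes in a protein that remains stable. Even if they did, our prediction would hold, since losing targeting already prevents replication. An interaction assay would matter only for proving the mechanism.

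We should also allow for leftover inoculum, which RT-qPCR can detect at 48 hours. It would have to approach the parental yield to hide the defect, and productive replication should comfortably exceed it. The polymerase-dead control measures that floor.

So we predict that the two mutants will be essentially indistinguishable from each other and from the polymerase-dead control, with only residual viral RNA and no detectable capsid. The parental transcript should give abundant RNA and clear capsid. We should not expect the alanine mutant to be intermediate.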